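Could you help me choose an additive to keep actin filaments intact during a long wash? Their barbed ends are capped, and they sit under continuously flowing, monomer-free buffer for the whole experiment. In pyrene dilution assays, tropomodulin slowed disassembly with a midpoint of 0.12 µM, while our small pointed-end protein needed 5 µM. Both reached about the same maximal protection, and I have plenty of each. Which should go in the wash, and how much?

Put tropomodulin in the wash at about 1.2 µM. The fraction of maximal protection is c/(K + c), so a concentration c of ten times the midpoint K gives about 90%. Your small protein would need 50 µM to match that.

Dilution assays can badly underrate a capper when the job is to block subunit addition. Your buffer supplies no monomers, however, so these ends can only shrink, and you have measured exactly the activity you need. Use your ranking as it stands, and keep tropomodulin present throughout the wash.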